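How can more data make an identification less certain? Microbiologists combine reads from several regions of a gene to identify bacteria, using a model that takes all regions to amplify equally. When one amplifies better, the model recruits extra candidates to account for it, and the shortlist can grow.

Now consider chemists fitting an energy curve to simulations. If they pin the noise at the sampling error, leaving no room for imperfections in the model, the curve turns jagged to chase the residuals. In each case, we have dictated one part of a model, and another part pays for our mistake.

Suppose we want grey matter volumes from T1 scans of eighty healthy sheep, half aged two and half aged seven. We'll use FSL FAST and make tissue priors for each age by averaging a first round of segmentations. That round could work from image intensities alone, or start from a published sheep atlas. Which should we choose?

The atlas would be our dictated part, as equal amplification and fixed noise were, and the tissue labels would pay. If it favoured white matter, every sheep could lose some grey, and averaging would write that loss into our new priors. In adult humans, standard MNI priors can bias FAST even when used solely to start it. For sheep, we have grounds for suspicion, but no size or direction.

So provisionally choose intensities alone. Inspect those segmentations, warp them to each age group's template, and average each tissue. Then resegment, using your priors for initialization and keeping them in the final classification with `-P`. To settle the choice, hand-label some held-out sheep and compare overlap and signed volume errors for both routes.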